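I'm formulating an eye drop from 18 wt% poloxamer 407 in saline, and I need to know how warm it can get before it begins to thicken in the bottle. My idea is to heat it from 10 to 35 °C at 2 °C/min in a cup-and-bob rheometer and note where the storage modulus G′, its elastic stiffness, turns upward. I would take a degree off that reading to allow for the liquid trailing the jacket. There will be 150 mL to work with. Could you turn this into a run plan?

Leave that degree in until you have measured how heating rate affects your reading. In 5.5 wt% aqueous atactic poly(N-isopropylacrylamide) in a cup and bob, G′ turns upward at a lower recorded temperature at 1–2 °C/min than on slow ramps. Laboratories differ in what they find, and the effect isn't established for poloxamer. If your drops share it, though, your reading would already be too low, and subtracting would make it worse.

1. Choose a strain within the linear range, where the moduli do not depend on strain, and keep the strain and frequency the same throughout.
2. Run two ramps at 0.2 °C/min and two at 2 °C/min. Load fresh solution for each, so that previous warming cannot affect the comparison.
3. Read all four onsets by the same rule, and use the duplicates to judge scatter.

If the rates agree within that scatter and the fast curves show every feature you need, keep 2 °C/min with no deduction. If they disagree in either direction, or detail is lost, reduce the rate until the onset holds steady and the detail returns, and report that onset.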